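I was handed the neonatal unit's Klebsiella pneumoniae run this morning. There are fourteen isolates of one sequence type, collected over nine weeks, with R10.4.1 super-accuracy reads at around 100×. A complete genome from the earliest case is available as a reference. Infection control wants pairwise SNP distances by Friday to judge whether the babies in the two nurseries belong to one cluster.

I'll start with mapping, but Clair3 alone could hide the SNP separating the nurseries, because `--haploid_precise` throws away true variants it misreads as heterozygous. If every carrier loses it, I have no position to recheck. Letting all heterozygous calls through would be worse.

I therefore need BCFtools candidates too. I'll merge the filtered lists and tally bases throughout all fourteen isolates, writing N without a clear majority on both strands. Uniquely aligned repeats with ordinary coverage stay in. Since mapping sometimes loses to assembly, I'll validate against Illumina and revisit marginal clusters in polished assemblies.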